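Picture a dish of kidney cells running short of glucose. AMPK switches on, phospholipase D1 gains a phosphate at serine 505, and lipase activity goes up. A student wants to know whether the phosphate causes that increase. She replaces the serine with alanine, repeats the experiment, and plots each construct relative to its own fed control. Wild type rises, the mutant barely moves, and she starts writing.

Her conclusion could mistake a broken enzyme for a broken switch. Alanine here reportedly wipes out resting activity, and her normalized plot would hide that. She needs glutamine, S505Q, which blocks phosphorylation while leaving the lipase working. The evidence is slim, so she should check fed cells at equal expression: subtract the empty-vector activity from both mutant and wild type, then divide the first by the second. When you tackle a new site, build both alanine and glutamine, and pick whichever scores near one before you stimulate anything, however unlike serine it looks.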